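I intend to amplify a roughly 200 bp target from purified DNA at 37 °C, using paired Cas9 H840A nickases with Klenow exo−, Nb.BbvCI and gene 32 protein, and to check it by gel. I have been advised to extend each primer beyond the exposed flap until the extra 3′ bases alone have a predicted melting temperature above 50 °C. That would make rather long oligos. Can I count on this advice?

Yes. With those enzymes at that temperature, overhangs predicted to melt above 50 °C support exponential amplification, and weaker or absent ones do not. The design works for targets of your size in PCR fragments and in purified human and soybean genomic DNA. Shorter oligos chosen by overall melting temperature can leave you with no amplification.

Build each primer from a 5′ nicking-site tail, a flap-binding segment and the overhang. Evaluate that last portion separately, adding target-matched bases until it clears 50 °C. Allow roughly 15–25 bases, according to GC content.

Preincubate the DNA with loaded Cas9 for 15 minutes. Amplify for 90 minutes with each primer at 50 nM and gene 32 protein at 2 µM, raised to 8 µM for genomic samples. Run controls lacking Cas9 and lacking template.

You will still see more short non-specific products at low input, as happens even with sound primers. Accept the extra length and apply the rule to both oligos.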